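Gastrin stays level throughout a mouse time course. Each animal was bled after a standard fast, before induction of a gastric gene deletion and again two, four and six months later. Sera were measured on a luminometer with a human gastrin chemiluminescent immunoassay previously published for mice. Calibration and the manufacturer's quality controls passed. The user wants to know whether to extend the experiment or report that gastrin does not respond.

Run serum from mice already known to have high gastrin through the same assay. Use about four, such as mutants unable to secrete acid, and as many normal mice matched for age, fasting and handling. Subtract the normals' mean natural log concentration from that of the positives, find the Welch interval, and exponentiate both.

If the expected elevation is lost or heavily flattened, the time course is uninformative. Remeasure unthawed aliquots with a mouse-validated radioimmunoassay before scheduling more bleeds.

If the elevation is about right, confirm that high serum diluted into the normal range still shows twofold steps, and check spike recovery. You can then interpret the changes within animals, remembering that a difference may emerge at a later age.

Using each mouse as its own baseline offers no protection, because an assay that responds poorly to mouse gastrin can give level readings at every visit. Human quality controls cannot reveal this, and linear dilution may come from a cross-reacting substance. Reported evidence is sparse and concerns an ELISA, but a luminescent readout depends just as much on antibody recognition.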